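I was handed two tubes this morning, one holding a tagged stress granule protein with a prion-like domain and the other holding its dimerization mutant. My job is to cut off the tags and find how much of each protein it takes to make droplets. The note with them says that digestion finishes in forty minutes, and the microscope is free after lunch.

I need to seal both dilution series as soon as the protease goes in, hold them at constant temperature, and compare them together at least 12 hours later. A weakened prion-like protein can be completely cut yet take 10–12 hours to show droplets, so clear wells after lunch would put no lower limit on its threshold. I'll book the microscope for tomorrow. That timing hasn't been established for our protein, so I'll also check at 24 hours and wait longer if the lowest concentration with droplets has dropped.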